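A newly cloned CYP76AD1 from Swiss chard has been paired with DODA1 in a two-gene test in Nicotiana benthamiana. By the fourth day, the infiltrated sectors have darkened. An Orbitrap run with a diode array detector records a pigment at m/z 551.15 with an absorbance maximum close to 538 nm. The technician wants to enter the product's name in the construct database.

Start with the mass: betanidin at 389 plus a glucose residue of 162 gives 551. Neither introduced enzyme transfers glucose, so the plant must have done it. Attachment at position 5 makes betanin, while position 6 makes gomphrenin I, with identical mass and similar absorbance. The spectra therefore fit both.

This host probably favors position 6, making gomphrenin I the expected product, though on slender evidence. Since sugar position changes retention, inject standards of both compounds, verify that they resolve, and enter the name of whichever coelutes with the leaf pigment.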